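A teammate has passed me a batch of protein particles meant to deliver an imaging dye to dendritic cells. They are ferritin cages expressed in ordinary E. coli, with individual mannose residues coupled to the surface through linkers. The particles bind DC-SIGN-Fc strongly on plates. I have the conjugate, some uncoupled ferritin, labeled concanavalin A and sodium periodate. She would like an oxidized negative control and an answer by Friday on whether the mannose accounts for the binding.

First I should decide whether oxidation can give a true negative here. It is unreliable on large proteins with complex glycans, where inner residues lacking vicinal diols survive and may become more accessible as the outer ones are damaged. That is the suspected reason why a galactose-rich hemocyanin can gain binding to one lectin while losing it to others.

These particles are large too, but ferritin from ordinary E. coli is unglycosylated. The only sugars are the individual mannoses we attached, each with free vicinal diols and no other sugar beneath it. There is no inner layer to expose, so I can make the standard control.

1. I will split the conjugate and incubate half with fresh 10 mM sodium periodate in 0.1 M sodium acetate, pH 5.5, for one hour at room temperature in the dark. The other half gets buffer alone.
2. I will quench both with excess ethylene glycol, exchange them into mildly alkaline buffer, and reduce with sodium borohydride so that aldehydes cannot capture the receptor.
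3. I will dialyze both into calcium-containing binding buffer and measure the protein recovered.
4. I will coat equal amounts of untreated conjugate, mock-treated conjugate, oxidized conjugate and uncoupled ferritin, checking the loading with a ferritin antibody.
5. I will probe spare wells with concanavalin A to confirm that the reaction went to completion, and oxidize longer if it did not.
6. I will titrate DC-SIGN-Fc over replicate wells, subtract the uncoated background, and compare the curves.

If the mock sample keeps its binding and the oxidized sample drops to the level of uncoupled ferritin, I will tell her that the mannose accounts for the binding. She can then use the oxidized batch as her negative control.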